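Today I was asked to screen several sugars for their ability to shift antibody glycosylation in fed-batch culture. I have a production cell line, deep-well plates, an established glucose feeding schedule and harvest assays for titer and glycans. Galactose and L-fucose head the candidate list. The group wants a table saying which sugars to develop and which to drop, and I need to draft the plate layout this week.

The costly mistake would be dropping something useful. Small boluses over an unchanged glucose feed could lead me to do that, and extra replicates would only make the underestimate more precise. I'll therefore define each dose as a fraction of total fed sugar.

If S is the usual mass of glucose per feed, each well gets f × S of candidate and (1 − f) × S of glucose. Dividing by stock concentrations gives my volumes. From day 4, every feed will contain 10, 21, 42 or 83% galactose, or 8, 17, 33 or 67% fucose. Controls get only glucose.

I'll check viability, osmolality and remaining glucose, reducing f wherever glucose is exhausted. For complex afucosylation, I'll subtract high-mannose from total afucosylated glycans before normalizing. I want the lowest useful fraction, since heavy fucose feeding can cost about a fifth of titer.

Experience elsewhere is inconsistent, and dose or timing might explain the apparent advantage. I'll check with full-glucose wells matched for both. Any hits then go to pH-controlled bioreactors.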